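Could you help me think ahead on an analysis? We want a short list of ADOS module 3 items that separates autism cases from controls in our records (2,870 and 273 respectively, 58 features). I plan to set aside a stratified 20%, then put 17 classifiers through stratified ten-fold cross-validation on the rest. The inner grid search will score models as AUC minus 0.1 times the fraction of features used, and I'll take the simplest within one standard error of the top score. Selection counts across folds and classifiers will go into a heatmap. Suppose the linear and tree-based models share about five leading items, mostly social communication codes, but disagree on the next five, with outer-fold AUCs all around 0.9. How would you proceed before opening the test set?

I'd first ask whether disagreement over the next five items signals trouble. ADOS codes are correlated, so once the strongest are included, several others can supply much the same remaining information. Your penalty charges about 0.0017 AUC per feature, or 0.009 for five. With only about 22 controls per outer fold, gains that small are hard to resolve. I'd expect these items to swap places, and similar AUCs across model families suggest that little depends on which wins.

I'd also consider whether the heatmap overstates agreement. The folds share most of their training data, and related classifiers cast similar votes, so I'd summarize counts by family and exclude models that retain everything. Agreement between linear and tree-based models still makes the core credible.

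So I'd carry on, using only the development data to compare the shared five, a roughly ten-item version and the full set on identical folds. I'd repeat selection within each training fold, since a list read from the overall heatmap has already seen the validation cases. Unless the extra items bring a consistent gain under your one-standard-error rule, I'd keep the five in a penalized logistic regression and describe the runners-up as interchangeable. Then I'd freeze the items, missing-data handling, coefficients and threshold, and open the test set once, with the full model as a prespecified comparator. I'd expect an AUC near 0.9, with roughly ±0.04 uncertainty given about 55 test controls.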